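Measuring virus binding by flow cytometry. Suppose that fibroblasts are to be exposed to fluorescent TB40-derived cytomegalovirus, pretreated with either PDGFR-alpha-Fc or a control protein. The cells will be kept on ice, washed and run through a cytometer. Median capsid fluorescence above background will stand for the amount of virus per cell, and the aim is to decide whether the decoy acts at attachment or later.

A cytometer shares the microscope's difficulty, because a cold sample may not reflect warm binding. The decoy halves particle retention on fibroblasts at 37°C, although it seems, on slight evidence, to spare cold binding. Keeping stock, dose and cell handling constant, measure treated-to-control fluorescence after 20 and 90 minutes on ice, and after 20 warm minutes with and without a 100-minute chase. Score penetration separately by imaging envelope-free capsids. Assign a deficit seen only after the chase to loss of bound virus, and assign an immediate deficit to attachment.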